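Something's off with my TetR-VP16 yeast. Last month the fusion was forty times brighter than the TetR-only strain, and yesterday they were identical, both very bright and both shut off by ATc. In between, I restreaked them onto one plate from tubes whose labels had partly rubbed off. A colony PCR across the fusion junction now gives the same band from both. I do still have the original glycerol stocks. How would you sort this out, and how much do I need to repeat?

You almost certainly have the fusion strain in both streaks. TetR alone should not give a junction band, and bright expression that ATc shuts off is just what TetR-VP16 should do. Last month's result is probably sound.

Streak both original glycerol stocks for single colonies on separate, freshly labelled selective plates. Test three or four colonies from each with the junction PCR, including a water control to catch contamination and a TetR-internal reaction to show that negative colonies gave usable template. Then measure fluorescence with and without ATc. If only the fusion strain has the junction and the roughly fortyfold difference returns, the matter is settled. Discard the suspect plate and tubes.

You need only repeat yesterday's experiment and anything else grown from those tubes or that plate. Earlier work can stand if it showed the expected difference or traces directly to the verified stocks, and the confirmation run can count as a replicate if you use the same conditions.

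Should the TetR-only stock contain both types, purify a junction-negative colony and refreeze it. If it is all fusion, retransform the reporter parent with sequence-checked TetR plasmid. Use ethanol-resistant labels on both the cap and side of the new tubes.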